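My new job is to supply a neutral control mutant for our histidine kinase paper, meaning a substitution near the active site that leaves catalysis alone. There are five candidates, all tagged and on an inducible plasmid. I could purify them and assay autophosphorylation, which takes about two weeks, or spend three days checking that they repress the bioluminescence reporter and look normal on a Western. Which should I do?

The quick route infers that a source is intact because its downstream signal is. But relays can saturate, and then most of the input is dispensable. I remember that cells losing nine tenths of the receptor US28 keep roughly half its signal, probably because a little receptor nearly fills the pathway's capacity.

For me the input is phosphate from the kinase, and the saturated output is repression. A candidate with markedly reduced activity could look perfect, and my supposedly neutral control would really be a catalytic mutant.

I'll spend the two weeks. Only direct measurement can support "leaves catalysis alone", since the Western shows abundance and repeating the reporter won't lift its ceiling. First I'll run a wild-type [γ-32P]ATP time course to find the linear window. Then I'll assay equal amounts of each candidate three times, with a phosphoacceptor histidine-to-alanine negative control. I'll take one whose labelling slope, corrected for protein, falls within the variation among wild-type preparations.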